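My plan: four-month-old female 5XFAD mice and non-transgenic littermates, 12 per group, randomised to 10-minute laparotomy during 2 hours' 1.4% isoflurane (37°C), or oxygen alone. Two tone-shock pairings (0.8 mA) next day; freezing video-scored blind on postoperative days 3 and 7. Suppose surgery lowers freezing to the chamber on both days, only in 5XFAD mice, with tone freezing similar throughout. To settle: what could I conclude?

The obvious reading is that anaesthesia plus surgery impairs hippocampus-dependent contextual fear memory in 5XFAD mice while sparing cued memory.

Freezing is just immobility, so could the operated 5XFAD mice simply be more active? General hyperactivity large enough to lower chamber freezing should lower tone freezing too, yet that is similar throughout. These mice can evidently sense the shock, learn an association and hold still. Postoperative soreness or lethargy would tend to increase immobility, the opposite of the result, and isoflurane will have cleared long before days 3 and 7. Any activity difference due to the transgenes alone is shared by the 5XFAD oxygen controls. Locomotion is therefore a poor explanation for this pattern.

The genotype claim should rest on the genotype-by-treatment interaction, with day as a repeated measure. The treatment is laparotomy and isoflurane together, and because training follows it, the deficit could lie in forming, consolidating or retrieving the memory.

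With that interaction supported, the memory interpretation holds. In four-month-old females, the 5XFAD genotype confers vulnerability to a postoperative deficit in contextual fear memory, evident on day 3 and still present on day 7. Cued memory is preserved, consistent with hippocampal dysfunction, and non-transgenic littermates show no detectable impairment.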